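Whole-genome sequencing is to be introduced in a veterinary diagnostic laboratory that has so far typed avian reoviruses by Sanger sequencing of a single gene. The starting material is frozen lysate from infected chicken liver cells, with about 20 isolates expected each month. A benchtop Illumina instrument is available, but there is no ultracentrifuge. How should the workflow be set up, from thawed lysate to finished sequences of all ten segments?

I would use Capto Core 700 cleanup, host rRNA depletion and single-primer amplification, in one monthly batch with positive and mock-infected controls. Without depletion, field isolates typically give only a few percent viral reads. With it, they often exceed half.

1. Clarify lysate at 3,000 g for 10 minutes. Benzonase is optional.
2. Clean twice with resin slurry, keeping the supernatant.
3. Extract RNA and hybridise DNA probes against chicken 18S, 28S and mitochondrial RNAs. Digest with RNase H, then DNase I, and bead-purify.
4. Denature the dsRNA at 95°C for 5 minutes and snap-chill.
5. Make double-stranded cDNA with tagged random primers, then amplify with the tag for about 25 cycles.
6. Prepare Illumina DNA Prep libraries and collect 500,000 pairs each at 2x150.
7. Trim adapters and tags, remove host reads, then assemble de novo with SPAdes, because vaccine references miss divergent segments.
8. Map back, requiring 20x across all ten segments.

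Without resin, LiCl enrichment of dsRNA is a cheap alternative. Close gaps by Sanger, use RACE if exact termini matter, and validate on previously typed field isolates, since vaccine strains can mask poor host removal.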